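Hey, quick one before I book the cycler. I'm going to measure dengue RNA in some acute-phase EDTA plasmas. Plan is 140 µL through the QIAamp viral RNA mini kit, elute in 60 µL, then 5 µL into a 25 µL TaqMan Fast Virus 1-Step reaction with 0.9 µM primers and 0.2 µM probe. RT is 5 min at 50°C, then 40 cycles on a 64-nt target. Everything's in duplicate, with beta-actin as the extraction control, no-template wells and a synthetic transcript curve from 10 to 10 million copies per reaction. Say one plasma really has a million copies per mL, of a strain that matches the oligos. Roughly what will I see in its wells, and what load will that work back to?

I'll follow the copies through first. At a million per mL, 140 µL contains 140,000 copies. Taking 5 µL of the 60 µL eluate puts one twelfth into each well, or about 11,700 copies at full recovery. That is comfortably within the curve, next to the 10,000-copy standard.

Could something from the plasma inhibit the reaction? EDTA can bind magnesium, and haem or residual ethanol can interfere with the enzymes. However, the column washes remove nearly all the EDTA and protein, the eluate is only a fifth of the reaction, and this master mix is made to tolerate inhibitors. A tenfold underestimate would need a delay of about 3.3 cycles, and missing the sample would need well over ten. Neither is likely with EDTA plasma and a properly dried column. Five minutes of reverse transcription is also ample for a matched 64-nt target.

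I also wonder about extraction loss, since the transcript standards presumably bypass the column and beta-actin won't correct for viral RNA recovery. With carrier RNA, I'd roughly expect 50 to 90% recovery. That costs up to one cycle, or 0.3 log, which lowers the estimate slightly without changing its order of magnitude.

So I expect two clean amplification curves at roughly Ct 24 to 27, depending on the instrument and threshold, within about half a cycle of each other. Beta-actin should amplify and the no-template wells should stay flat. The curve should give roughly 6,000 to 12,000 copies per reaction. Multiplying by 60/5 and dividing by 0.14 mL, a factor of about 86, works back to roughly 0.5 to 1 million copies per mL, or 5.7 to 6.0 log10. I'd book the cycler.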